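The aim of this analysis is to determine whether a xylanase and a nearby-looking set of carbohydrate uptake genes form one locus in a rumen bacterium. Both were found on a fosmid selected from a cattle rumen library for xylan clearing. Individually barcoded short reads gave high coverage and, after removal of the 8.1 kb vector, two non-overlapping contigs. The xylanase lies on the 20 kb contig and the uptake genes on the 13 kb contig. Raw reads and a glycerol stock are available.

We will first sequence the fosmid from a restreaked colony with long reads and assemble the complete circle, keeping the vector. A structure will be accepted only if reads pass through each entire backbone and into unique sequence at both ends.

This takes priority because the clone may contain two independently ligated inserts alternating with two backbones. Short reads would collapse the backbones, and vector removal would leave what looks like one insert with a gap. Length cannot decide the matter. The circle would be about 41.1 kb with one backbone or 49.2 kb with two, and lambda packaging accepts roughly 38 to 52 kb.

Two supporting checks will use the untrimmed short reads. We will count contig ends that adjoin vector, expecting two for an interrupted insert and four for separate inserts. Because two mixed clones also give four, this count needs reads from a purified colony. We will also divide median vector depth by median insert depth, expecting about one or about two, respectively. Coverage bias makes that ratio only suggestive, and it would be invalid for an unbarcoded pool. Both checks are untested predictions from geometry, so we will compare them with the long-read map.

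For physical confirmation, we will choose an enzyme with one site per backbone and none elsewhere. An ordinary fosmid will give one fragment and a double construct two. The sizes must sum to the assembled length.

If reads or a sequenced PCR product connect the contigs without vector, we will analyze one locus. If vector separates them, each will receive its own annotation and taxonomy, and edge genes will be flagged as possibly truncated. Either insert could then cause the clearing, so candidates will be subcloned and assayed. Gene order within each contig remains usable either way.

Interim reports will state that the two contigs may be one interrupted insert or independently cloned fragments, with unknown linkage in the rumen DNA.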